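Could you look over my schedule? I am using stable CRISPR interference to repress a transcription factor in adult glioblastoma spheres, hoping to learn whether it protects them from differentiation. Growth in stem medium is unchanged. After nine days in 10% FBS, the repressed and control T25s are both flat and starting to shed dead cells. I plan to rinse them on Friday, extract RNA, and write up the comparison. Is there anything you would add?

Postpone Friday's harvest, because the informative stage may follow this die-off. Keep both groups in serum, unsplit, until week four or five, returning floating cells whenever you feed. Then count the new floating spheres. Controls may rebuild them while repressed cells cannot. When you do extract RNA, process spheres and attached cells separately, since attached controls can shut the factor down themselves. This behavior is known mainly from H3K27M lines, so let your controls test whether it applies. If they stay flat for a few months, choose another readout.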